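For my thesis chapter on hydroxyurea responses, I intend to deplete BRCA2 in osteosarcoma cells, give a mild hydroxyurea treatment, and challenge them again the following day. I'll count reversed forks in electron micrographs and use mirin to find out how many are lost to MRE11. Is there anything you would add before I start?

Add matched fibers with and without mirin, and score daughter-arm gaps beyond the junction. In cisplatin pre-dosed BRCA1-null cells, mirin restores reversed forks and reduces visible gaps despite intact tracts, so watch for that in yours. Infrequent reversal is the leading explanation, with mirin conceivably diverting forks from repriming, although it could instead block undetectably short resection.

Given intact tracts, try counting reversal with and without mirin in undepleted cells, both pretreated and not. A low count that rises supports diversion, and no change is ambiguous. Unless mirin prevents tract shortening, present any rescue as mirin-sensitive reversal.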